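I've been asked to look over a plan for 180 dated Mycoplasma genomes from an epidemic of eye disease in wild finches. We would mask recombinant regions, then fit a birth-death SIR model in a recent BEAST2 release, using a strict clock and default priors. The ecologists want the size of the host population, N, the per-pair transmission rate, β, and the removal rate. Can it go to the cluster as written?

Recombination is the usual objection to bacterial trees, but the masking addresses that. What catches my eye is that two requested outputs reach the early tree only as their product, βN. A fit can get such a product roughly right while dividing it badly between its factors, and repeated runs may all divide it the same way.

In v2.1.3 with default priors, this model can inflate N around fivefold and shrink β around tenfold. The trade-off doesn't explain that direction, and nothing else is known to. Reports from other labs are mixed, and we have a different release and bacterial data, so I have only a suspicion. If it holds, we'd describe a large population of birds that seldom infect one another, when the truth is a smaller one with much more transmission per pair.

I'll ask for a trial on known answers first. We should simulate alignments with our dates, diversity and 180 tips, and analyse them with both our BEAST2 setup and approximate Bayesian computation using a tree-shape kernel. For the kernel, we'll ladderize the trees, divide branch lengths by their mean, and start with decay λ = 0.35 and branch-length tolerance σ = 2. If it recovers N and β better, we'll use it for those, keeping BEAST2 for removal and sampling provided that the simulations bear that out.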